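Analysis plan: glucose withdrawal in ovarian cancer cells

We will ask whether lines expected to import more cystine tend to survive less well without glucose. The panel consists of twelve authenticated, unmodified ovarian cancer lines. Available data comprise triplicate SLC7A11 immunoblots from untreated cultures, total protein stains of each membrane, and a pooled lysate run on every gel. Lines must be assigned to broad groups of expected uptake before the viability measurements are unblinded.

Assign the groups directly from normalised band intensity. We will divide each background-subtracted band by its lane's total protein, scale to the pooled lysate, average the replicates and split the ranking into thirds. Viability will then be compared across groups, with each line as one observation.

Grouping by measured transport would be necessary if some lines carried introduced SLC7A11, which tends to deliver less uptake per unit of protein, probably through competition for SLC3A2. This panel is unmodified, so abundance is a reasonable guide to broad differences in uptake.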